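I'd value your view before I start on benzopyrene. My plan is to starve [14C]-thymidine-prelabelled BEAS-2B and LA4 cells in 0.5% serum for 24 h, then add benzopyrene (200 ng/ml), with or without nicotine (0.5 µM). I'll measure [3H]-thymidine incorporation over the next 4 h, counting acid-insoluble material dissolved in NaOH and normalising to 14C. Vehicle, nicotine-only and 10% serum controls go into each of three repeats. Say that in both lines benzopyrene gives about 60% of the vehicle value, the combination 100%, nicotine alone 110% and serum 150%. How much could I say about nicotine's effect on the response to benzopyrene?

The first question is whether nicotine merely adds an independent stimulus. If so, the combination should give about 66% of vehicle on a multiplicative model, or 70% on an additive one. The supposed 100% is well above both. Against the matching controls, benzopyrene reduces incorporation by 40% without nicotine but only about 9% with it.

Cell death could also lower incorporation, but it would have to disable roughly 40% of the replicating cells almost immediately. That is unlikely with about 0.8 µM benzopyrene, which needs metabolic activation before damaging DNA, and apoptosis generally takes longer than four hours. Detached cells take their 14C with them, so normalisation largely corrects for loss. Any stress from tracer labelling is shared by all groups.

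The short window does limit the meaning of the signal. Quiescent cells generally need much longer than four hours to reach S phase, so incorporation mainly reports cells already in or near it. This leaves the comparison intact, but says little about cell-cycle re-entry or eventual proliferation.

The results would therefore support saying that 0.5 µM nicotine largely prevents the acute benzopyrene-induced fall in DNA synthesis, measured by thymidine incorporation, in both lines, beyond its small effect alone. They would not identify whether nicotine weakens the response to damage or reduces the damage formed. Claiming checkpoint override would need evidence of comparable adduct levels with reduced checkpoint signalling.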